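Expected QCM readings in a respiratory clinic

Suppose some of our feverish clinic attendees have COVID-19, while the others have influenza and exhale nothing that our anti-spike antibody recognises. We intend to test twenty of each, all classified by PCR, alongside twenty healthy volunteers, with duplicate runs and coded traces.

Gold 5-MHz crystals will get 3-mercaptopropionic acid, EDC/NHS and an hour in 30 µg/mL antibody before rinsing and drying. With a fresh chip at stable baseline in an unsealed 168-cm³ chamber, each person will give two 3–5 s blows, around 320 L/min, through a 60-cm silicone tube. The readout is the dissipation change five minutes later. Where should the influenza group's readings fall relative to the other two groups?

With nothing for the antibody to bind, influenza breath should read like healthy breath. Warmth and moisture can alter a dried protein film's damping without binding, so could fever set these patients apart? Each blow delivers roughly 20 litres, flushing the chamber about a hundred times with nearly saturated air in every group. Fever adds only a degree or two, which the tubing and five-minute wait should largely erase. Any lingering moisture response will therefore be much the same in the healthy volunteers.

The influenza readings should overlap the healthy group's, though not necessarily at zero, while the COVID-19 readings will stand apart to the extent that spike-bearing material is captured.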